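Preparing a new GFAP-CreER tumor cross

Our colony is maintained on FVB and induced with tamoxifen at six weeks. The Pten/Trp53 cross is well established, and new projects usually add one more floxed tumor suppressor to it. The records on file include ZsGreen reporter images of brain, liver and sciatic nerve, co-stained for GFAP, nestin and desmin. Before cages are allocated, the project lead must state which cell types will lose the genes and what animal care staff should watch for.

A quick answer from those records would list the familiar GFAP lineages and omit skin endothelium. Sparse recombination there causes no vascular lesions with Pten/Trp53 loss, but can yield nearly complete penetrance of angiosarcoma once Ptpn12 is removed too. Evidence is confined to one line, so repeat these steps for each line, background and induction age.

1. Treat reporter mice with the project's exact regimen and leave some littermates uninduced. This separates induced labeling from leak.
2. Take brain and survey the remaining organs. Always include head, extremity and perianal skin, the favored tumor sites, and mediastinum, an occasional one. Cut apparently negative tissues too, since rare cells are invisible at dissection.
3. **Stain every tissue for CD31 alongside the usual markers, doing skin first.** Our standard antibodies cannot establish endothelial identity. Include PROX1 to tell lymphatics from blood vessels.
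4. **Locate vessels by CD31 before viewing ZsGreen.** Browsing the reporter channel invites you to dismiss cells along vessels as endfeet or Schwann cells. Confocal stacks and nuclear ERG help separate the lining from glia and pericytes.
5. Divide double-positive cells by all endothelial cells scored at each site. If none of N is positive, record 3/N as the approximate 95% upper bound, which is 0.1% for 3,000 cells. Use multiple sections and animals, as labeling may be patchy.
6. Where endothelium is labeled, pair CD31 with staining for Cre or a marker on the driver transgene, because the reporter records only past activity. Labeling signals risk without guaranteeing tumors. Ask staff to look for dark skin lesions, which may require euthanasia before gliomas appear.
7. Examine any vascular mass by histology, stain for CD31 and PROX1, and verify recombination by PCR. Malignancy with CD31 but without PROX1 supports angiosarcoma. To test the cell of origin, delete the same genes using an endothelial driver such as Tie2-CreER.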